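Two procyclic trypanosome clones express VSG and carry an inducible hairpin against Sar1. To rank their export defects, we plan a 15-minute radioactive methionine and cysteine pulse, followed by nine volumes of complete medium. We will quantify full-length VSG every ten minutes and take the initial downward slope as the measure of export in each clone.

The band's slope is labeled synthesis minus transport: dP/dt = s − kP. The apparent rate constant is therefore k − s/P, which equals k only when s vanishes. In some lines like these, synthesis of labeled protein persists for up to half an hour after dilution, flattening or even reversing the slope.

To remove s, premix cycloheximide into every culture's warm chase medium. Test 10–100 µg/mL final and take the lowest dose that keeps cellular plus shed VSG signal from climbing. Leave it out only if that sum holds steady in a drug-free pilot.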